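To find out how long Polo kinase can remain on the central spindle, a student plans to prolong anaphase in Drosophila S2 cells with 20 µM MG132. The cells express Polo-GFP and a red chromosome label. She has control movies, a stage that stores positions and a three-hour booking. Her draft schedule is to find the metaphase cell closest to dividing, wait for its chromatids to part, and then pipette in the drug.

**1. Why should she dose many metaphase cells at once, before any separate?**

S2 cells need MG132 roughly 30–60 minutes before anaphase, and nobody can predict onset that far ahead. Dosed at separation, her cell would lose its cyclin B and exit. Her schedule suits human U2OS or RPE1 cells, which respond quickly.

**2. How should she use the booking?**

She should store many metaphase positions without preferring cells about to divide, acquire a baseline, and add MG132 to 20 µM, recording the time. Leaving it in, she should image every five minutes and select cells whose anaphase begins 30–60 minutes later. Recording an hour of arrest requires at least two hours from dosing.

**3. If the first cells exit normally, has the drug failed?**

No, those cells probably outran it. Success means that later cells keep separated, condensed chromatids long after controls reform nuclei. Evidence for the window is limited, so she should plot outcome against time from dosing to onset. She should score Polo before any metaphase-like reorganisation and compare it with controls.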